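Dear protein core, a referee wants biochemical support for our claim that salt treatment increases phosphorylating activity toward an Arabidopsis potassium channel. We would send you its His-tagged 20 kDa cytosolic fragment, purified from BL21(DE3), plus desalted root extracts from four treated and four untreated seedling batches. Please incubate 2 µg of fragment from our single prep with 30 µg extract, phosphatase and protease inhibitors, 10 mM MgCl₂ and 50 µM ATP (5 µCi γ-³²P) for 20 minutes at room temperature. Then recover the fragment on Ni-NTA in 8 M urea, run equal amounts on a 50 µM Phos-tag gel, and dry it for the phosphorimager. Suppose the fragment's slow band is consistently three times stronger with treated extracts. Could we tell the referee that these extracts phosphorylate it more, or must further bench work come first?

The phosphorimager sees only ³²P, so I would start with how label could reach that position in the gel. A Phos-tag shift alone might reflect cleavage or another modification, but those would not make a band radioactive. Adenylylation transfers the α phosphate, whereas your label is on the γ, and noncovalently bound ATP should not survive 8 M urea and electrophoresis. Phosphate acquired in E. coli is unlabelled, and any contaminating bacterial kinase is the same in every tube because you use one prep.

A salt-responsive root phosphoprotein running at the same position would give an identical signal. However, it would have to bind nickel under denaturing conditions, which strips away proteins merely associated with the fragment, and then comigrate with it. That is unlikely, though easy to check in the same run. Unequal recovery or proteolysis could also change the intensity, but you inhibit proteases and load equal amounts of recovered fragment.

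Next, could the label itself differ between tubes? Endogenous ATP would dilute its specific activity, but desalting removes that pool, along with carried-over salt. Root ATPases could consume some of the 50 µM ATP, and phosphatases may not be completely inhibited. If either differed with treatment, it would affect why more phosphate ends up on the fragment, but it would still be true that more does. Those possibilities would matter for a claim that a particular kinase is three times more active, which goes beyond what you propose to say. Consistency across four batches per condition also makes one odd extract a poor explanation.

So yes, I am fairly confident that you could report this without a further round of bench work. Have us include a treated-extract reaction without fragment on the same gel. Provided that lane is blank at the band's position, tell the referee that extracts from salt-treated roots incorporate about threefold more phosphate into this form of the channel fragment in vitro.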